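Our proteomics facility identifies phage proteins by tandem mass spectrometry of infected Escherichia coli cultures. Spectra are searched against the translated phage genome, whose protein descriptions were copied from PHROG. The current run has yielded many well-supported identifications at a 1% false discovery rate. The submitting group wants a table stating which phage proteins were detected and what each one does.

**Preparing the function column**

1. Treat descriptions as unverified. Peptides identify a sequence and E-values place it in a family, but neither tests the family's name.
2. Confirm families using HHblits profiles built against UniRef30, requiring probability of at least 80% and E-value of at most 1e-4.
3. Scan the entire genome for duplicated single roles, because the true holder may have gone undetected in the run.
4. Compare all profiles with pdb70, since named proteins can be wrong too. Consider broad matches with probability above 80% and E-value below 1e-3.
5. Inspect adjacent genes for a pathway. Position alone cannot overturn a name, because phage genomes are mosaic.
6. Rename when fold and neighbors agree on another function, whatever the family score. For instance, phrog_800, a "terminase small subunit" in September 2021, is probably a deoxynucleoside kinase. In Kuttervirus it duplicates that role, resembles kinases and adjoins nucleotide metabolism genes. Report conflicting evidence as uncertain.
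7. Record the old label, release and evidence so others can trace the change. Verify that relatives share the arrangement and that essential roles remain filled.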